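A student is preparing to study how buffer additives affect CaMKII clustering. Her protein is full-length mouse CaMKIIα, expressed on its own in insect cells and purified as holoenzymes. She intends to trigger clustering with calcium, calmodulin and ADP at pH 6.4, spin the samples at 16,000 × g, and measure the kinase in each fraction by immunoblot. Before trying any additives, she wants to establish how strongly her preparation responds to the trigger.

The force needed in a pelleting assay depends on the clusters being collected. Those formed by CaMKIIβ mostly remain suspended at 16,000 × g, probably because they are smaller or less dense, and detecting them calls for 30 min at 100,000 × g. This student's preparation contains only α. Its clusters sediment readily at 16,000 × g while free holoenzymes stay in solution, so her planned spin is the right one.

She proceeds as follows.

1. Clear the stock at 100,000 × g for 45 min at 4 °C and keep the supernatant. This removes aggregates formed during purification or storage.
2. Combine 0.5 µM kinase with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt buffer at pH 6.4. Leave the mixture at room temperature for 5 min.
3. Alongside it, prepare the same concentration of kinase at pH 7.4 with EGTA and without calcium, calmodulin or ADP. This sample shows how much protein pellets in the absence of the trigger.
4. Centrifuge equal volumes at 16,000 × g for 30 min at 4 °C.
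5. Draw off each supernatant without disturbing the pellet, which may be invisible. Bring the pellet to the same volume as the supernatant, and blot equal portions within the linear range of detection.
6. Calculate P/(P + S), where P and S are the pellet and supernatant signals. Report this fraction for the triggered sample and the control, together with the ratio between them.

A reproducible increase over a largely soluble control demonstrates induced clustering and gives her the baseline she needs. A large control pellet would be a reason to examine the stock before continuing. For her present question, spinning the reactions harder is unnecessary, and the microcentrifuge result can be read in the usual way.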